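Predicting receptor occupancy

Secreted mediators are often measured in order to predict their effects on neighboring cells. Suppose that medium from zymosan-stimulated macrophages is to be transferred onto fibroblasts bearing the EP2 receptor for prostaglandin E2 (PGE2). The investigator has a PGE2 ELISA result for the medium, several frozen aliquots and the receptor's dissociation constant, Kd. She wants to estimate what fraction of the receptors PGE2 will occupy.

Equilibrium occupancy is C/(C + Kd), so it requires an absolute free concentration, C. An ELISA can overstate PGE2 in activated macrophage medium, probably by recognizing other cyclooxygenase products, and would then overstate occupancy too. Reserve it for relative comparisons.

Instead, add 2–3 ng of deuterated PGE2-d4 per mL, extract the lipids, and perform liquid chromatography with tandem mass spectrometry, resolving PGE2 from PGD2. Convert the PGE2/PGE2-d4 area ratio to ng/mL against standards, then multiply by 2.84 to estimate C in nM. Not every laboratory finds a discrepancy, so assay one batch both ways.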